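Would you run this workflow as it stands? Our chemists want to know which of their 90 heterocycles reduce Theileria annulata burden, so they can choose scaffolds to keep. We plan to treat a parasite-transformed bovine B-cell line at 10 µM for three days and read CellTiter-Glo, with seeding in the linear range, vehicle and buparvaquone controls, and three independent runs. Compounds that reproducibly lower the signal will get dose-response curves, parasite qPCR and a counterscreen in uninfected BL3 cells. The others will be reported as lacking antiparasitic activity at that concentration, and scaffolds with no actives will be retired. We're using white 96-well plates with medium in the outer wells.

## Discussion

CellTiter-Glo will mostly measure bovine ATP, so I first want to know how faithfully that follows parasite burden. These cells depend on the schizont for proliferation and survival, and killing it should lower the signal within about three days, which buparvaquone will verify. Your seeding, plate layout and repeats cover saturation, evaporation and noise. Host toxicity and luciferase inhibition could create false hits, but qPCR and the BL3 counterscreen should expose those.

The negatives get no such second look. A schizont contains many nuclei, and needing a parasite to stay transformed does not mean that host growth is proportional to how much parasite is present. A compound could substantially reduce nuclei per schizont while the remainder still sustains host signalling. Those cells could keep dividing and have nearly normal ATP on day three. Buparvaquone would not reveal this gap, because it only shows that severe parasite damage is detectable.

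That matters because your chemists asked about burden, and partial reduction with a healthy host is just what an unoptimised but selective scaffold might produce. Your workflow would call it inactive and could retire the series before anyone measured the parasite. I cannot say how many of these 90 will behave that way, but I am fairly confident that unchanged ATP cannot exclude it.

So I would change the primary screen before running it. Measure burden for all 90 compounds on a matched plate, using your parasite qPCR normalised to a single-copy bovine gene, and keep CellTiter-Glo as the accompanying viability readout. Advance compounds that lower either measure into your planned follow-up, and retire a scaffold only when both are unchanged.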